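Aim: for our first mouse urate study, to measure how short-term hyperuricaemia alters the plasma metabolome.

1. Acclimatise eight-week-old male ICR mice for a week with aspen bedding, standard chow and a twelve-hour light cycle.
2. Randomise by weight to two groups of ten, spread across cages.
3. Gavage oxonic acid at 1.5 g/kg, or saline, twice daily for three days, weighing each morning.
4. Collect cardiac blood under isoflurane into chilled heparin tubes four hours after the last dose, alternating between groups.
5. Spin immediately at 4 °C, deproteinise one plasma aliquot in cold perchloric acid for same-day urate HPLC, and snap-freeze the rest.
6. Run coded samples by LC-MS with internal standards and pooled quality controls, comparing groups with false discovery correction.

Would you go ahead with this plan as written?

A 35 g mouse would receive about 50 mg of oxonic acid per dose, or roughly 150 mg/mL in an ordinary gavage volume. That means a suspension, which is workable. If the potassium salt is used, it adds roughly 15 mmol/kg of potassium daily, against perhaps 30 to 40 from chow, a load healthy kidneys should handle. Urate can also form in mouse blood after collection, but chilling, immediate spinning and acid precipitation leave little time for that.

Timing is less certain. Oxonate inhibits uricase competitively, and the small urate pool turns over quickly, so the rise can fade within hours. Does so large an oral dose guarantee a rise at four hours? Calculation cannot settle that, and the answer rests on experimental findings that are still sparse. In ICR mice on standard chow, this three-day regimen can leave urate near saline levels. Results with the inhibitor alone vary between laboratories, so it needs a local check.

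Run unchanged, the study could well give overlapping urate values alongside metabolite shifts caused by the drug itself. It would be tempting to assume a missed peak and credit those shifts to urate. A flat metabolome could equally be misread as showing that hyperuricaemia does little, when none had been demonstrated.

The plan should add 1.5 g/kg inosine to each dose, which brings urate to a modest 120 µM or so, with inhibitor alone as the main comparator and saline and inosine-only controls. First test those groups in a few mice each, sampling at one, two, four and eight hours to separate a missed peak from no effect. Commit the full cohort only after urate clearly rises.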